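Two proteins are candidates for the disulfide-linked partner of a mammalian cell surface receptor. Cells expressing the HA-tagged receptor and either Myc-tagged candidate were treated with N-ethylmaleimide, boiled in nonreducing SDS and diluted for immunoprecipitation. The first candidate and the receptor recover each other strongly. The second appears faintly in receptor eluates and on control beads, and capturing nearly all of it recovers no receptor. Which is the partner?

The rule follows from what must happen for two proteins to reach the same eluate.

In a folded, noncovalent membrane complex, a tag may be hidden or a subunit may detach during capture. Real members can then precipitate one way only. Native co-migration, read against untagged cells, should lead in that setting, with detergent lowered before a missing band is interpreted. Evidence for that practice is mixed, so it needs checking with a known subunit.

These samples, however, were boiled in SDS, and the link being sought is covalent. Unfolding removes burial within the complex, while a disulfide survives both detergent and washing. Capturing either end of a linked pair should therefore recover the other, and the ordinary reciprocal test applies.

The first candidate passes in both directions. The second was captured almost completely without receptor, and its faint forward signal also occurs on control beads. Accept the first and reject the second. Confirm as usual that both tags share a band on a nonreducing gel and separate upon reduction.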